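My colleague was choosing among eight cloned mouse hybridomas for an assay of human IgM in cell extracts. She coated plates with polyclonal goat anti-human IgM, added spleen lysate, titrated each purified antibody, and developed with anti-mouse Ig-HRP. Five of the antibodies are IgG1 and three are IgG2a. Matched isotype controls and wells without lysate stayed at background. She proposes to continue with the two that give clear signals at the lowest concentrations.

Her choice is sound. The hazard with this plate layout arises when samples contain mouse IgM, as supernatants from a fresh fusion often do. Anti-human IgM serum can hold on to that IgM even after adsorption against mouse Ig, and a broad anti-mouse conjugate then makes mere secretion look like recognition.

All eight of her samples are purified monoclonal IgGs, so there is no mouse IgM for the coat to hold. Her IgG controls are the appropriate ones for this panel, and the signals depend on lysate. Buying F(ab')2 capture antibody and repeating the work with protein G-HRP would remove a signal that cannot be present.

She should proceed with the two leading antibodies and validate them in the ordinary way. That means repeating the titrations, confirming recognition of purified human IgM, and comparing extracts from IgM-positive and IgM-negative cells. She can then select the working concentration that best separates signal from background and prepare a standard curve with the same detection reagent.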